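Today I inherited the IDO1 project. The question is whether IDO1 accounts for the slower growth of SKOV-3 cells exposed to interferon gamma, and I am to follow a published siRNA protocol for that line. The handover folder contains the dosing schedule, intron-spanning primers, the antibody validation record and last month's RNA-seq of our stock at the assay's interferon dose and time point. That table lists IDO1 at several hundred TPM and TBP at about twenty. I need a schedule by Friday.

A knockdown copied from the literature can be empty from the outset if the line hardly makes the transcript. I would worry about that if independent datasets kept putting the gene below roughly one part per million and I had nothing better from our own cells.

Here I do have something better. Our stock, under the treatment I will use, has more than ten times as much IDO1 RNA as TBP RNA. Untreated samples from other labs might show almost none, but IDO1 is induced by interferon, and the induced state is the one I am testing. I will stay with SKOV-3 and schedule an ordinary knockdown.

1. I will seed cells for a non-targeting control and two independent IDO1 siRNAs, each with and without interferon. Parallel plates will provide RNA, protein and cell counts.
2. The next day I will transfect, keeping the siRNA concentration equal across groups. Reagent-only wells will show whether delivery itself harms growth.
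3. A day later I will add interferon at our established dose, so the siRNA is already in place when transcription rises.
4. At the usual assay time I will measure IDO1 by qPCR, with no-template and no-reverse-transcriptase controls. The reference sample will be the stimulated non-targeting control.
5. I will blot for IDO1 then and at the end of the growth period, because depletion has to last through the measurement.
6. I will divide the cell count with interferon by the count without it for each siRNA, and repeat the experiment in three independent transfections.
7. If both siRNAs relieve the slowdown, I will express siRNA-resistant IDO1 and see whether the slowdown returns compared with empty vector.

Protein loss, agreement between the siRNAs and rescue would together support a role for IDO1. I can order the reagents this afternoon.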